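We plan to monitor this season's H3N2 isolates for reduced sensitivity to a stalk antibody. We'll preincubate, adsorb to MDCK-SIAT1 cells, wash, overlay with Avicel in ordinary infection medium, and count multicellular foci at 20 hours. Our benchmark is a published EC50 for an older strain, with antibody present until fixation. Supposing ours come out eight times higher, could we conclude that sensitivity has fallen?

**Best answer:** You would be comparing different exposure periods in an assay that accumulates rounds of growth. An inhibitor withdrawn early misses the later rounds, so it can look weaker against an identical target.

Your wash lets infections spread freely, while the benchmark's antibody could probably still hold them below countable size. You could therefore report resistance in fully sensitive isolates.

A stalk antibody's potency can come mainly from the overlay. Evidence is limited to one antibody, but omitting it there raises the EC50 roughly tenfold, whereas omitting preincubation hardly matters. Your eightfold shift would thus be inconclusive. Keep your preincubation to match the benchmark, add antibody to the overlay at full concentration, and run the older strain alongside in triplicate. Fix one focus threshold, such as five cells, and interpret only the differences that remain.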